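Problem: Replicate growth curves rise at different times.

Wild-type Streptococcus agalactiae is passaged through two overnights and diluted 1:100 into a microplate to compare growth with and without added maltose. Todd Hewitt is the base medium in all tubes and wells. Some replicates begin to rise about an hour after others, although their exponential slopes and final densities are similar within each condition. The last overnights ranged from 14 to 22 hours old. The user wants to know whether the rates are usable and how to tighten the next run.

The likely cause is uneven inoculum age or size. Cells left longer in spent, acidic broth lose viability and recover more slowly, which delays the curve without much changing its exponential slope.

Disagreeing replicates deserve a genetic explanation when this species has been grown in chemically defined medium. Between one and three overnights there can select mutants of FabT, which represses fatty acid synthesis, and separate cultures may acquire different mutations. That history calls for sequencing fabT from whole populations. Here, every tube and well contained Todd Hewitt, in which the selection has not been found. Treat the offset as an ordinary inoculum effect.

To recover the rates and improve the next run, proceed as follows.

1. Subtract the matching medium blank from each well and plot the natural logarithm of OD600 against time.
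2. Fit the straight region over the same OD range in every well. A fixed clock interval would catch the late wells at a different stage of growth.
3. Calculate each doubling time as ln(2)/slope. Keep the delayed replicates, and record their delay separately.
4. For the next run, start at least three overnights from separate fresh colonies at the same time, and harvest them at the same age.
5. Dilute each into warm Todd Hewitt and grow to an OD600 of about 0.4.
6. Mix well, because streptococcal chains settle, and inoculate to a measured OD600 of about 0.05 instead of using a fixed dilution.
7. Load prewarmed medium promptly, distribute the replicates across the plate, and fill the outer wells with sterile liquid to limit evaporation.

The curves should now rise closer together. If an offset remains, see whether it follows well position or loading order, and check the pipettes and the reader's temperature uniformity.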